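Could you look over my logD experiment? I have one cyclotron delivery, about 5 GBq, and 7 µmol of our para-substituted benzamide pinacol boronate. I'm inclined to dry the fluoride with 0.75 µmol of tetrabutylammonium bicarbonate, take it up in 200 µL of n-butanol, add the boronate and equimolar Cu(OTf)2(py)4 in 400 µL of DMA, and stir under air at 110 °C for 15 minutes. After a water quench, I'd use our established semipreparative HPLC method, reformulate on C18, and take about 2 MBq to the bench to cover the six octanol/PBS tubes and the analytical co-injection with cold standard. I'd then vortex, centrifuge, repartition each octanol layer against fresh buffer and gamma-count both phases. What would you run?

Your activity budget is very forgiving. With so little bicarbonate, some fluoride may stay on the glass or be lost during drying, and more activity will go in transfers and purification. But after two hours of decay, 2 MBq is only about 0.1% of what remains. Low base, butanol in DMA and air all suit this copper chemistry, so I see little risk of running short and no reason to optimize yield.

Some boronate will probably become the protodeboronated benzamide, the phenol or the butyl ether, and the first could coelute with your product. That would matter for a binding assay, but these compounds are invisible to the gamma counter and should be far too dilute to alter partitioning. Copper, pyridine and DMA should be removed by HPLC and the C18 step, while a small aliquot of reformulated product should carry too little ethanol to matter.

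Radioactive impurities could mislead you more, since a trace of free fluoride would inflate the buffer counts and lower the apparent logD. You already remove it twice during purification, and most of any remainder will leave in the first PBS layer before you repartition. An aryl fluoride of this kind is very unlikely to release more at neutral pH, and your co-injection checks identity and other labeled species. Tracer adsorbed to the tubes should not distort the ratio, because you measure both phases.

That leaves the product itself, most of which will probably end up in the octanol. At up to roughly 300 kBq per tube, it could exceed a well counter's linear range and bias logD downward, depending on your instrument and aliquot size.

I would run the synthesis and partitioning as you describe. If the octanol samples read above your counter's linear range, leave them capped until they decay into it, then recount and decay-correct both phases to the same time.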